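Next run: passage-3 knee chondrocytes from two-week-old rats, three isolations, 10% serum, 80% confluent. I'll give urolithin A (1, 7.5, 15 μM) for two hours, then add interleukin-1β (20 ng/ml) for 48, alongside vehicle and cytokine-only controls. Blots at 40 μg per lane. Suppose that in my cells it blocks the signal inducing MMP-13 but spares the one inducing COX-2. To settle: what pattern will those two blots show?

Interleukin-1β at this dose should induce both proteins strongly. With urolithin A present two hours beforehand, the MMP-13 signal is blocked from the outset, so less protein accumulates over 48 hours, while COX-2 induction proceeds.

Could toxicity lower the bands instead? It would have to be substantial, which is unlikely at 15 μM or below in nearly confluent cells with 10% serum. Loading 40 μg per lane compensates for modest differences in cell number, and cells too sick to make protein would also lose COX-2, which turns over quickly. Toxicity is therefore a poor explanation for a selective fall in MMP-13 and shouldn't alter the prediction.

Across the three isolations, I expect MMP-13 to be faint with vehicle, strong with cytokine alone, and progressively weaker with urolithin A, probably changing little at 1 μM and coming closest to baseline at 15 μM. COX-2 will be faint with vehicle, strong with cytokine alone, and about equally strong at all three urolithin A doses.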